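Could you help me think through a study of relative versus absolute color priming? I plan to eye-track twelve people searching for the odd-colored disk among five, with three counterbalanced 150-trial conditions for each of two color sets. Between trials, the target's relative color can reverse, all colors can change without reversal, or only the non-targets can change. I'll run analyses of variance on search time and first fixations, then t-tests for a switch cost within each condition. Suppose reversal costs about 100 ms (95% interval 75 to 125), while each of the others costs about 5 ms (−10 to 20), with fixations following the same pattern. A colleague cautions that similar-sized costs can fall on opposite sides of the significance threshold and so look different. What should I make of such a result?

Suppose the study concluded wrongly that reversal is special, although every test had been run correctly. The likeliest hidden step would be the one the colleague identifies: treating a significant cost in one condition and a non-significant cost in another as evidence that the costs differ. Separate t-tests cannot establish that. The mistake arises when estimates are close relative to their uncertainty, such as costs of 25 and 18 ms with intervals of about ±20 ms.

Here the estimates differ by about 95 ms, and their intervals are far apart. The exact interval for the difference depends on how participants' costs correlate across conditions. With no correlation, it would be roughly 65 to 125 ms. Even under the least favorable correlation, the half-widths of 25 and 15 ms merely add, giving roughly 55 to 135 ms. The difference therefore survives regardless of where any individual test falls against the threshold. The other two costs are also informative in themselves, since their intervals make anything above about 20 ms implausible.

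A second route to error would be that reversal only delays the decision or response after the target has been found, leaving attentional selection unaffected. Search time alone could conceal that. However, first fixations show the same pattern and precede those later stages, so a purely late effect cannot account for the result.

The result should be read as good evidence that reversing relative color produces a much larger switch cost than either kind of change without reversal, supporting predominantly relational priming in these displays. The colleague's caution is sound in general but does not apply to these numbers. Report the condition-by-switch interaction and the paired contrasts between costs, with their intervals, and describe the other two costs as small or absent, with an upper limit of about 20 ms.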